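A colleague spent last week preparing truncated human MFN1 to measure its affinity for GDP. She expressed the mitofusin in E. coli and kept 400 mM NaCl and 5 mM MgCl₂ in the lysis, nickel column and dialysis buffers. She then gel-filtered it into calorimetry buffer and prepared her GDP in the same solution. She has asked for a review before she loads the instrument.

Her preparation is appropriate. These buffers cause trouble with truncated MFN2, whose slow GDP release and persistent dimers let bacterial nucleotide survive purification and occupy the sites to be titrated. Emptying that protein takes magnesium-free buffers, with 1 M NaCl through the nickel column and 800 mM in dialysis. Her protein, however, is MFN1, which lets go of GDP roughly ten times faster and needs no such treatment. She should run the titration as planned, subtract the heat of dilution and fit the binding curve as usual.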